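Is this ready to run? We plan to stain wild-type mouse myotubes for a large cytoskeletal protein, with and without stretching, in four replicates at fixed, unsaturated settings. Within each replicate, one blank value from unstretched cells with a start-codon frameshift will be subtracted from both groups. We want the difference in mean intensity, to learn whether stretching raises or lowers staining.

Your zero comes from something disabled but not removed, and such controls often retain activity. A frameshift at the start can leave up to roughly a tenth of normal protein, probably through downstream initiation. Your blank may therefore read high, which would distort absolute amounts or fold changes.

However, you want a difference, and the same number comes off both groups. Whatever the blank contains, (stretched − blank) − (unstretched − blank) equals stretched − unstretched. Residual protein cannot change the sign or size of that answer.

Run it as planned. Subtract the shared blank, calculate the difference within each replicate, and report the mean difference with its confidence interval.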